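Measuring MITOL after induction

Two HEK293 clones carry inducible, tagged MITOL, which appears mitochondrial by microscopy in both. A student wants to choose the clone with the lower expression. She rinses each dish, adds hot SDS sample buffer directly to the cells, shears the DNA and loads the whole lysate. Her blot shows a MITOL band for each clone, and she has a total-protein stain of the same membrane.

Ordinary normalization is appropriate here. MITOL blots need special care when cells are broken without detergent and separated into organelles and cytosol. Under those conditions the protein can leave the mitochondria, possibly because the ATPase p97 is still active, and the pellet then understates the mitochondrial amount.

These cells went straight into hot SDS, which denatures enzymes and dissolves membranes. No fraction was set aside, so MITOL reaches the same lane wherever it was in the cell. A p97 inhibitor or a series of spins would add nothing.

Measure each MITOL band, subtract the local background and divide by the total-protein signal for that lane. Use a dilution series to confirm that both signals lie within the linear range of detection. Repeat with independently induced cultures, keeping the inducer dose and timing the same, and choose the clone with the consistently lower normalized value.

The result describes the total amount of tagged MITOL relative to cell protein, which is what the choice of clone requires.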